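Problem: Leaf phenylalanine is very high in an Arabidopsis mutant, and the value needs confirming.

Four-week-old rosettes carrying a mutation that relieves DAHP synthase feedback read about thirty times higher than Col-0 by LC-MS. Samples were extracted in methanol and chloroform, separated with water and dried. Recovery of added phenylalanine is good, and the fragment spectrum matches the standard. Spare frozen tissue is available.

Suspect arogenate, which builds up in such mutants and becomes phenylalanine without buffering. Readings may be up to sixfold high, although that estimate rests on limited evidence. Recovery tests detect only losses.

Re-extract, substituting cold 1% 2-amino-2-methyl-1-propanol (pH 10) for the water, and resuspend in 80% methanol containing 1 mM NaOH. Resolve the compounds on zwitterionic HILIC and integrate only at the phenylalanine standard's retention time, as arogenate yields identical ions in the instrument. Run a water-prepared aliquot alongside. If it contains more phenylalanine and less arogenate, report the alkaline result.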